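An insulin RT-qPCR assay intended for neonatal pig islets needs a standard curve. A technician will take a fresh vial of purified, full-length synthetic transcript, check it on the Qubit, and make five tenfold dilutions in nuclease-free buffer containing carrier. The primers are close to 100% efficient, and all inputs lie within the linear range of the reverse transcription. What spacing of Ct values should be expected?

Loss of dilute RNA to tube walls is already countered by the carrier. A subtler concern is that a dye reading is the only bench check before amplification, and fluorescence can stay reassuring after molecules have been cut. In islets harvested on days 0 and 1, acinar RNase is probably what lowers the RNA integrity number to around 2 or 3, while Qubit IQ can remain acceptable. Such extracts need electrophoresis.

For a reading to hide breakage, however, something must first do the breaking. This template starts at full length and never meets pancreatic tissue or its enzymes. Only the assay's eventual use involves islets.

The technician should prepare the curve with ordinary clean technique and no added integrity test. Each tenfold dilution should delay Ct by about 3.3 cycles, giving a straight line against the logarithm of input.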